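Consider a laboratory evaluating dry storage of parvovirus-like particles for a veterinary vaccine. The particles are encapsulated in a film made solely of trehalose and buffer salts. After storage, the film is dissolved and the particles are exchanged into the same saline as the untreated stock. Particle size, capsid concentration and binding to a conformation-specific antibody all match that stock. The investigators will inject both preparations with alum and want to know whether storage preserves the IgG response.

The design of such a comparison depends on what accompanies the antigen into the syringe. Virus released from poly(lysine)/poly(glutamate) coacervates brings charged polypeptides with it, and limited evidence suggests that it raises less IgG with alum even when fully infectious. Covered epitopes, competition for alum and the release solution are possible explanations. A trehalose film contributes no polypeptides, however, and buffer exchange has put both samples in the same vehicle. The ordinary expectation therefore stands: intact particles at equal doses should give comparable responses, and a standard two-group comparison is suitable.

First, define how much loss would be acceptable. A laboratory willing to tolerate a one-third reduction, for example, would set a margin of about 0.67 for the ratio of stored to untreated titers. Calculate the number of animals from this margin and the expected spread of log titers.

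Second, formulate equal capsid doses with equal amounts of alum under identical mixing conditions. This step deserves the most care, because a dosing difference would be mistaken for a storage effect. Use concentrations measured after buffer exchange.

Third, randomize the animals, collect baseline sera, and keep the route, injection schedule and bleeding dates the same in both groups.

Fourth, measure IgG against untreated particles across a series of serum dilutions. Apply one endpoint rule to every sample, with the operator unaware of group identity.

Finally, take base-ten logarithms of the titers and calculate d, the stored group's mean minus the untreated group's mean. The geometric mean ratio is 10^d. Its confidence limits are 10^(d ± t × SE), where SE is the standard error of the difference and t is the appropriate critical value.

If the lower limit lies above the margin, conclude that the IgG response was preserved under the storage conditions tested. No polymer control groups or polymer removal steps are needed.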